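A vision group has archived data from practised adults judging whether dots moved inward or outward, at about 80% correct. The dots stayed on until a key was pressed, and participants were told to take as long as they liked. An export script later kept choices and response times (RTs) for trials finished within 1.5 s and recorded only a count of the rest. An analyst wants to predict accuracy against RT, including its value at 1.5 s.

When people learn a response deadline, even an unpenalized one, they can demand progressively less evidence as it nears. Omissions are then rare, and accuracy falls to roughly chance at the deadline, even for easy stimuli. Here, however, the 1.5 s limit was applied after testing. It could not have influenced anyone, so the ordinary treatment of cutting off an unchanged process is right.

1. Let evidence start at zero and accumulate with drift v and unit noise variance until it reaches +B (correct) or −B (error). RT is the decision time t plus a nondecision time t0.

2. For a given drift, the odds of finishing at the correct bound are exp(2vB), whatever the finishing time. A single drift therefore gives flat accuracy.

3. Let drift vary normally across trials, with mean μ and variance η². Slow trials now contain more weak drifts. Averaging each bound's finishing-time density over drift and taking the ratio gives logit p(t) = 2Bμ/(1 + η²t).

4. Removing trials beyond 1.5 s changes nothing about those that finished earlier. The curve simply stops, at logit p = 2Bμ/[1 + η²(1.5 − t0)]. For positive μ, this is above chance.

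5. Fit each participant by maximum likelihood. Each retained trial contributes its joint choice and RT density, and each removed trial contributes P(RT > 1.5 s).

6. Evaluate each fitted curve at 1.5 s and report the group confidence interval.

The analyst should draw a decline that flattens above chance, with nothing forcing it to 50% at the export limit. She should then compare the predicted number of removed trials and the predicted late accuracy with the archive, because a good overall likelihood can hide a poor tail. Evidence on when people lower their requirement is mixed across labs, so that check is worth making in any design.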